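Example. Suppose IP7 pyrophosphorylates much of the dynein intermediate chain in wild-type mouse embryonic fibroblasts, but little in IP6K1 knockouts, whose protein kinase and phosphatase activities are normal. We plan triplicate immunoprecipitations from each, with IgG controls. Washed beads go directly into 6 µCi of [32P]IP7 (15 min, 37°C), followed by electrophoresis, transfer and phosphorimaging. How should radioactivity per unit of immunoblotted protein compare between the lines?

Radioactivity per unit of intermediate chain should be higher in the knockout samples, with weak labelling in wild type and essentially none at that position in the IgG controls.

The direction follows from what is left to label. IP7 donates its β-phosphate to a serine that is already phosphorylated, in a reaction that needs magnesium but no enzyme. In wild-type cells, many of these sites have already received an unlabelled phosphate from endogenous IP7. Pyrophosphoserine resists common protein phosphatases, so those sites should largely remain occupied through the immunoprecipitation. In the knockout, the same sites are mostly still phosphoserine and can accept the radioactive phosphate.

One might wonder whether the beads first need treatment with a priming kinase such as CK2. That would matter if the protein lacked the priming phosphates, as it would when made in bacteria, or if the knockout primed it poorly. Here it comes from mammalian cells with normal kinase and phosphatase activities, and the extensive pyrophosphorylation in wild type means that priming takes place in these fibroblasts. The knockout protein therefore arrives ready to react, and the beads can go straight into the label.

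Dividing each phosphorimager signal by its immunoblot signal corrects for differences in recovery. Across the triplicates, stronger labelling of the knockout protein in the tube reflects less pyrophosphorylation in the cell.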